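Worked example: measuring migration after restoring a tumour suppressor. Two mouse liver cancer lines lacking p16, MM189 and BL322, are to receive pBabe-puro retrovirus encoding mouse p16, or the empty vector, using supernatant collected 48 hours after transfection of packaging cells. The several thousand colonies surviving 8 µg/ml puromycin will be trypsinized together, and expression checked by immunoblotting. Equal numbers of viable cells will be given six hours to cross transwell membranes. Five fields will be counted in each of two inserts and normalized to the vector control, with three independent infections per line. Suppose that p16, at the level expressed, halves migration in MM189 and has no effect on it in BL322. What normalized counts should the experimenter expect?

A pBabe retrovirus integrates into the genome of a dividing cell, and puromycin removes cells that lack it. Each surviving colony carries its own insertion site or sites, so harvesting several thousand together gives a mixed population whose shared feature is the construct. The transwell count then reflects the average migration of that population.

Could an insertion disrupt or activate a host gene that affects motility? In an individual colony it could, which would matter if single clones were being compared. Here, each colony contributes on the order of one part in several thousand. Even if ten of 3,000 colonies migrated at twice the usual rate, the total would rise by only about 0.3%. The empty-vector cells also carry insertions, and each of the three infections produces a fresh set, so insertion effects will not appreciably move the ratio.

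Equal numbers of viable cells are loaded, and six hours is short compared with a doubling time of roughly a day, so growth inhibition by p16 will contribute little to the counts.

With each vector control set to 1, the experimenter should expect **about 0.5 for MM189 with p16 and about 1.0 for BL322 with p16**. If the controls averaged 100 cells per field, the p16 inserts would show about 50 and 100, respectively, with ordinary counting scatter. Fields and inserts are averaged within each infection, giving three independent values per line.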